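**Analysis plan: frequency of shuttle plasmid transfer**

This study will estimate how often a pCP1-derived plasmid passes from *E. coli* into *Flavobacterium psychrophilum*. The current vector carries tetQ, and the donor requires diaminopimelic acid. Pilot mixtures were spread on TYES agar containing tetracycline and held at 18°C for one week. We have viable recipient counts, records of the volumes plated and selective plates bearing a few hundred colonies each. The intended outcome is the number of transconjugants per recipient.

The pilot counts will not enter the estimate. Tetracycline selection can be leaky enough in this organism to produce hundreds of plasmid-free recipient colonies within 6–7 days, which could account for everything on those plates. Withholding diaminopimelic acid suppresses only the donor.

1. **Change the selection first.** This matters more than any adjustment to the mating. We will exchange the tetQ coding sequence for aac(6′)-aph(2″), retain its expression signals and use TYES with 10 µg/mL gentamicin.
2. **Measure the background.** Every mating will be paired with one using the same donor strain without plasmid. Cell numbers, plate batch and incubation time will match.
3. **Read both daily.** We expect transconjugants within 3–5 days and will collect candidates while the control remains blank. A pair with similar counts will be classed as uninformative.
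4. **Verify carriage.** Randomly chosen candidates will be restreaked on selective agar next to the parent, then checked by plasmid extraction. We will not rely on PCR from the original plate, where donor DNA may linger.
5. **Calculate the frequency.** Transconjugants per recipient will equal (colonies × fraction confirmed) / (fraction plated × total viable recipients).

Pilot colonies will be treated as false positives unless verified. If none of n random picks carries the plasmid, we will report that the true fraction is below about 3/n with 95% confidence, without concluding that transfer failed.

Should the marker exchange prove impractical, we will titrate tetracycline against the control mating at the actual plating density for the full incubation. We will accept tetQ selection if that control stays clear and candidates contain the plasmid.

The preference for gentamicin rests on limited evidence, so our paired controls will check it in our strain. We will not interpret cleaner selection as better transfer.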